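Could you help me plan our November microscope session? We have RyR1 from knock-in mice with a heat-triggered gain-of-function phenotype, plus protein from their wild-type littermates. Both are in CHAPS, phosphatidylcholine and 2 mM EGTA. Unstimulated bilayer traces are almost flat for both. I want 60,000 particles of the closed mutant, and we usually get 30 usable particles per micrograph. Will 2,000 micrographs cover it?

That covers it only if nearly every particle is closed, which flat resting traces cannot promise. CHAPS with lipid can act as an activator, opening most of a sensitized mutant while leaving wild type shut.

First, return to the bilayer and compare the genotypes in 2 mM ATP at 40 nM free calcium. If the mutant is much more active, budget for an open majority.

Next, collect pilots of both with the same detergent, buffer, support and processing. Identify states by gate radius and inner helix positions, and check that the more active genotype also has the larger open fraction. Those fractions describe your preparation and should not be quoted as physiological open probabilities.

Then book N/(p × f) micrographs, where N is your particle target, p the yield per image and f the closed fraction. If a fifth were closed, you would need 60,000/(30 × 0.2) = 10,000, plus a margin because mutants may resolve less well. If no closed class emerges, try calcium-free calmodulin with both genotypes.

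The precedent is narrow and not every mutant opens, so run the pilot before November.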